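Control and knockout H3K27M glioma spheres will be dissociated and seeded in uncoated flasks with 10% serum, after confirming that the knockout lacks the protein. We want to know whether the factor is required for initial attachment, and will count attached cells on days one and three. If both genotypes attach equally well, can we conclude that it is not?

A brief assay ending in a tie can conceal a difference that develops slowly. Three-day carboplatin tests can miss resistance, probably because killing takes longer. Likewise, these controls may regrow floating spheres by weeks four to five while knockouts do not, so early similarity says little about stemness.

Your question, though, concerns initial attachment, and you would have watched it occur without the factor. No later regrowth could undo that observation, so the conclusion would hold.

1. Seed equal numbers of viable cells.
2. Count on days one and three, in three independent experiments.
3. If the counts match, report that initial attachment in serum does not require the factor.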